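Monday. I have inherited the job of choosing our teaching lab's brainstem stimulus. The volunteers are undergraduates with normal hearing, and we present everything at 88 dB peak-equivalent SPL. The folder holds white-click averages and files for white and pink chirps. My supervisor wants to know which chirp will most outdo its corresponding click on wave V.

My instinct says pink, with more low-frequency delay to correct. But loud lows also reach the base, where sweeping probably puts them out of step with the highs. Basal responses then shrink. Pink worsens that while the apex gains no extra percentage, so I expect white to win.

Support for this is slim, and sliding click averages around cannot test it. I'll record spectrum- and energy-matched clicks and chirps under successive highpass maskers, subtract to isolate bands, align them, and calculate 100 × (chirp − click)/click on integrated absolute amplitude. Negative basal values would show the cost.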